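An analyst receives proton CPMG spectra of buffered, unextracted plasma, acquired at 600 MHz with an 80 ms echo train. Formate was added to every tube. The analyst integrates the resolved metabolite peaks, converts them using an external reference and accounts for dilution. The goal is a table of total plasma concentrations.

1. What would reporting those numbers immediately get wrong?

Many would be low, often by up to 30%, because CPMG suppresses protein-bound signal.

2. Where is that loss recorded?

Fast-exchange binding broadens each surviving peak correspondingly. From its width at half height, subtract its width in a matched protein-free standard. Also subtract formate's sample-minus-standard width, which measures shimming.

3. How are totals estimated?

At these settings, multiply each concentration in each sample by about 1 + 0.567 × the remaining width in Hz. Vanished peaks cannot be recovered.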